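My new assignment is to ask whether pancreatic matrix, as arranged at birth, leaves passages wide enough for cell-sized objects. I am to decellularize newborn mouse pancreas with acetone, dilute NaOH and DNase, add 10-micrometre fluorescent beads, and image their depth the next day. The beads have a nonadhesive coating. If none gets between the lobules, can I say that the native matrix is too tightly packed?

Beads sticking to the first surface they meet would be the obvious complaint, but the coating should deal with that.

What bothers me more is that I would be probing gaps in something I had just hollowed out. If the removed material kept the walls apart, the walls may settle together, and I will have manufactured my own barrier.

The cells are probably such spacers for this immature matrix. Newborn pancreas turns dense and collapsed even after a short, weak alkali treatment. Exclusion could thus reflect my preparation, and I would be overstating how tight the real matrix is.

So I need to lock in the layout before anything disrupts the cells. I will crosslink each fresh organ with 5 mM EDC, made that moment in 0.1 M MES, pH 4.7, shaking for 5 minutes at room temperature. Then I will rinse and start the acetone. I will carry uncrosslinked organs alongside, and interpret bead depths only in scaffolds whose lobules and continuous laminin outlines resemble those in native sections.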